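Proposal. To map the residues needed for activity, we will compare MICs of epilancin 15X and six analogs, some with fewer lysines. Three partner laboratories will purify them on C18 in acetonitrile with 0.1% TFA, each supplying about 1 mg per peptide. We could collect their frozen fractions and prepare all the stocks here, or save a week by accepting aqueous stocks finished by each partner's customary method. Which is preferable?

Review. Under the second option, charged molecules with different handling histories would be compared as though only their structures differed. Each carries whatever counterions its last treatment left behind. Wherever salt form influences the readout, a difference in workup can pass for a property of the molecule.

Here one partner may remove trifluoroacetate while another merely dries the fractions, and changing the lysine count also changes how much a peptide can retain. Epilancin 15X looks substantially less potent with this counterion present, even at concentrations with no direct effect on bacteria. Why is unknown, and similar behaviour in the analogs is only a reasonable suspicion. Still, you could declare a residue essential because of who prepared the sample.

Choose the first option, and use it to remove trifluoroacetate identically from all seven peptides. After drying the fractions, lyophilize each from 2 mM HCl at least three times. Keep the acid excess the same, at about two equivalents per round. One equivalent, in mL, is µmol of peptide multiplied by the number of basic groups and divided by two. Verify removal by ion chromatography or fluorine NMR, particularly for any analog that later looks weak. Dissolve the peptides in water only after the last round, and measure every concentration before setting up the MICs.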